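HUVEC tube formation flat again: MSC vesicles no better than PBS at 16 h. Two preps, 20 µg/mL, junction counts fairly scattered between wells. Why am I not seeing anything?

Most likely the assay is hiding any effect, given the scatter and late readout. I'd check these in order:

1. Networks often peak at 4 to 8 h and are regressing by 16, so image earlier.
2. Full growth medium leaves little room for improvement. Use growth factor reduced Matrigel, basal medium with 0.5 to 1% EV-depleted serum, and HUVECs below passage six.
3. Uneven gel or seeding scatters counts. Use chilled tips, 50 µL gel and about 15,000 cells per well of a 96-well plate, with five replicates.
4. The vesicles may be weak, so compare 20 and 60 µg/mL.

Include complete growth medium as a positive control. If it doesn't beat basal medium, fix the assay first. If it does and the vesicles stay flat, make a fresh prep from earlier-passage MSCs.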